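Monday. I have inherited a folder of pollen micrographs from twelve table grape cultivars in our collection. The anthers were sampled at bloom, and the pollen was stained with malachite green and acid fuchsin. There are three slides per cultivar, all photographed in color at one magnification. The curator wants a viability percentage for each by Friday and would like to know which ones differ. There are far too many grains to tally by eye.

The usual move would be to choose one minimum particle area, small enough to catch aborted grains, and apply it to both red (all grains) and green (cytoplasm). Its weakness is that some cultivars have small fuchsin-positive blobs on their viable grains, probably escaped cytoplasm. Only green picks them up. If I count one for every eight viable grains, a true 64% becomes 72%, and all three slides could agree on it.

So I need two minimums, and most of my care should go into choosing them.

First I'll browse all twelve cultivars' raw images and note where blobs occur. I'll separate the channels, threshold each on its own, then dilate, fill holes, erode and apply a watershed.

Next I'll hand-label aborted grains, viable grains and blobs across the collection and measure them. The red floor goes beneath the tiniest aborted grain. The green floor goes just beneath the viable grains of whichever cultivar has the smallest pollen. That costs me no aborted grains, since I count those in red.

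Ranges of 60–800 pixels² for red and 100–800 pixels² for green are a starting guess until I have measurements from our camera. The ceiling stays generous, as does circularity, at 0.40–1.00.

I want around 1,000 grains per sample from fields holding roughly 30–280. Viability will be 100 times the green sum divided by the red sum. Size alone won't tell me which grains are viable.

I don't know how much the higher floor will matter here, so I'll run green both ways and look at the rejected objects. On overlays, each remaining green outline must be a whole grain with a red partner. I'll compare manual percentages cultivar by cultivar, because a pooled correlation could conceal one biased entry. Any cultivar with grain-sized blobs gets counted manually.

My note to the curator will say that germination remains untested.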